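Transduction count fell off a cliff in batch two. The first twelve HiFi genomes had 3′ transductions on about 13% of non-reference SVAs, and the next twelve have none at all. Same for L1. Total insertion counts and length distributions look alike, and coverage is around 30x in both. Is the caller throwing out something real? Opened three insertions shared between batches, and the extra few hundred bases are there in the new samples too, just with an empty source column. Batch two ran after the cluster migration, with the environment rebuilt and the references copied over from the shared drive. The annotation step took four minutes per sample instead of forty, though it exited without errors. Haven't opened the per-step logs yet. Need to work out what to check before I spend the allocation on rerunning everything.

My best bet is that the source search failed silently after the migration. The extra bases are still there, so the caller kept them, and the tenfold speedup suggests they never got aligned.

1. I'll compare annotation logs between batches, looking for missing files or empty alignments.
2. The likeliest fault is the copied reference, index or source catalogue. I'll check checksums, symlinks, paths and chromosome names, then recopy and reindex as needed.
3. Next is a missing or changed aligner, so I'll run that command by hand and restore the old versions if they differ.

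Reannotating one batch one sample in the new environment should reproduce the failure in four minutes. Once a fix restores its original transductions, batch two only needs reannotating, about eight hours run serially. I'll also make empty alignment output a fatal error.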